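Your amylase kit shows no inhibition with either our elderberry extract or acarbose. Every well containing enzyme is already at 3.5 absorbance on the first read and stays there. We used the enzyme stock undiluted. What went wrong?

You almost certainly have far too much enzyme. Undiluted stock can consume the substrate before the first read, even with inhibitor present, and 3.5 is at or beyond most readers' useful range. These results don't yet tell you anything about the elderberry.

Make tenfold enzyme dilutions from 1:10 to 1:10,000 in assay buffer, and run them without inhibitor beside a substrate-only well. Add substrate last and read immediately, then every 30 seconds for ten minutes.

- If dilution gives a gradual rise, pick one that stays straight and ends below about 1.0. Make it fresh each day and keep it on ice.
- If the substrate-only well is also high, the substrate has degraded or picked up amylase, possibly from a tip or saliva. Use a fresh aliquot.
- If only the enzyme wells remain high, dilute further, changing tips at every step.

Next, run an acarbose dilution series with ten minutes of preincubation. Once that gives dose-dependent inhibition, repeat the elderberry and compare slopes. Include an enzyme-free blank at every extract concentration, since elderberry absorbs strongly, and check that the top dose doesn't lower the pH, which can mimic inhibition.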